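## Acidic supernatants can collapse the pHluorin2 spectrum

Acidic, lactate-rich culture supernatant (about pH 4–4.5) can dim pHluorin2 sensor bacteria and erase both excitation peaks, even when mixed 1:1 with cells in 200 mM MES buffer at pH 6.2. Normally, membrane damage lowers cytoplasmic pH and therefore the 400/480 nm excitation ratio. A collapsed spectrum still yields a ratio, so reading only that number hides the problem and cannot reliably report membrane integrity.

One possible cause is acidity and lactate acting together. An untested alternative is that bacteriocin pores let acid reach pHluorin2 and quench it.

## Neutralize before adding sensor cells

Adjust acidic supernatants to pH 6.2 with 1 M NaOH. This preserves both peaks and makes membrane damage readable, whichever explanation is right.

Precise adjustment is laborious in large screens. A shortcut from practical experience is to adjust roughly to pH 5.5–6.5, then confirm hits with fresh supernatants at pH 6.2.

## Add a reading at 440 nm

Read emission at 520 nm after excitation at 400, 440 and 480 nm. Accept the ratio only if the 440 nm reading lies below the mean of the other two. This flags collapsed spectra, although its effect on hit accuracy is not established. Retest failing samples at pH 6.2, because discarding them can lose real producers.

## Check before skipping neutralization

To detect interference before using raw supernatants in another system, split your most acidic producer and non-producer samples. Adjust half of each to pH 6.2 and add matching water to the rest. Incubate with sensor cells for 30 minutes alongside medium and permeabilized controls, then scan excitation and measure well pH.

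If neutralized halves collapse or controls fail, troubleshoot the assay. If raw halves keep both peaks and match their neutralized halves in ratio and pH, the buffer suffices up to that acid load. Otherwise, neutralize everything.

## When the plain ratio is enough

The collapse and its prevention are established for a Listeria innocua sensor with supernatant from one nisin-producing Lactococcus lactis strain. Some other raw supernatants allow bacteriocin detection in the same buffer, but do not assume other sensors or acids are unaffected.

The plain ratio works for purified bacteriocin in pH 6.2 buffer. Supernatants already near pH 6.2, or diluted until the measured well pH stays there, need no NaOH, although dilution can hide weak activity. Otherwise, unless your check shows that the buffer suffices, neutralize first and read all three wavelengths.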